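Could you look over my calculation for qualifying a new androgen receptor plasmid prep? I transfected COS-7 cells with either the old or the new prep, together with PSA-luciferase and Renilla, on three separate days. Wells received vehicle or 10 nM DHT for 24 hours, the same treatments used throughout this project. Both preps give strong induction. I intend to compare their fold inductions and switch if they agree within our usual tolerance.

Go ahead as planned. Trouble arises when a strong PSA response is scaled down to lower doses using receptor affinity, because this promoter can be nearly silent at 1 nM DHT. Reports vary between labs, so titrate it yourself if you ever lower the dose. Your project uses only 10 nM, which you measured directly.

Divide firefly by Renilla, then divide each DHT value by its matching vehicle value. Calculate the new-to-old ratio for each day, and accept the prep if the geometric mean and its confidence interval fall within your tolerance.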